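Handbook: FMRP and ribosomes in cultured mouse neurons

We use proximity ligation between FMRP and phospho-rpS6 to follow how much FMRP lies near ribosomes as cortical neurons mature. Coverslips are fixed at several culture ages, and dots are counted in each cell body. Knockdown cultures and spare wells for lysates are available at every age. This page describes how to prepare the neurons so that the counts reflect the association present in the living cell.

A dot requires both partners to be close together, and a regulatory protein can leave a ribosome that remains stalled on mRNA. Emetine or strong, prolonged cycloheximide can therefore cost you signal.

1. Give cycloheximide at 100 µg/ml for 15 minutes at 37 °C and fix promptly, because mild exposure is less likely to disturb the association.
2. Include vehicle-only coverslips, because fixation alone may suffice.
3. Blot spare wells for phosphorylated and total eIF2α, because increased phosphorylation marks initiation arrest. Blot FMRP and phosphorylated and total rpS6 too, since epitope abundance affects counts.
4. Calculate (treated − knockdown)/(vehicle − knockdown) from dots per cell, so that background cannot disguise a loss.
5. Adopt the treatment only if this ratio is near one and eIF2α phosphorylation is unchanged. Otherwise, reduce the dose or time, or go without the drug, since it may be altering what you measure.

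These conditions rest on one protein in HeLa cells, so run the checks at each culture age before comparing neurons.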